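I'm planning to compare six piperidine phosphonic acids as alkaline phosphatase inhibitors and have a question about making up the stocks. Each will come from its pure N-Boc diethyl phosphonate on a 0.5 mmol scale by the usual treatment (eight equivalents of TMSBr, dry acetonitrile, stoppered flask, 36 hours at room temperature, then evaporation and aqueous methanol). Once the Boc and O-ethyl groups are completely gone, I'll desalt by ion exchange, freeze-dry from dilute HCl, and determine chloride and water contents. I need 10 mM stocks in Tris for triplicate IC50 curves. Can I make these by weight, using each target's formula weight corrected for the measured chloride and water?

Making stocks by weight requires that the solid, apart from chloride and water, be the intended compound. At a formula weight near 165, 0.5 mmol gives up to about 80 mg, so weighing 10 mg to within 1% is easy. Silicon byproducts are volatile, ion exchange removes bromide, and the planned assays cover variable salt content and hydration. The acidity of a 10 mM stock is handled by ordinary pH adjustment.

The remaining question is where the ethyl groups go. TMSBr converts them into 1 mmol of ethyl bromide, which stays in the stoppered flask at about 0.2 M, assuming 5 mL of solvent. Boc is cleaved in the same flask, so the piperidine nitrogen can become exposed to an alkylating agent in a good SN2 solvent. Taking a rough rate constant of 10⁻⁴ to 10⁻³ M⁻¹ s⁻¹, free amine would have a half-life of one to ten hours, against a reaction time of 36 hours. Protonation or silylation will protect much of it, but excess TMSBr in dry solvent does not guarantee excess HBr. On this estimate, an average of just 1% free amine would give roughly 3 to 20% N-ethylation.

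The N-ethyl product is also an amino phosphonic acid, so it would accompany the target through desalting and freeze-drying. It has neither Boc nor O-ethyl groups, and chloride and water measurements would not identify it. Its extra 28 Da causes only a modest weighing error, but it is a different inhibitor, potentially present in different proportions in the six samples.

The extent is uncertain, but N-ethylation is a credible risk to the potency ranking, so corrected weight alone is not yet sufficient. Each final solid should first be examined by proton NMR, specifically for an N-ethyl triplet near 1.3 ppm coupled to a methylene near 3.2 ppm. Clean samples can be made up as planned, while affected ones need purifying first.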